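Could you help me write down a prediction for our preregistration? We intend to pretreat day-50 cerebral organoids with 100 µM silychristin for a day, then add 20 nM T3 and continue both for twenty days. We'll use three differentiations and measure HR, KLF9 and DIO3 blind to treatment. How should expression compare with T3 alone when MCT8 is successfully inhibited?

You're about to tie the success of an intervention to an indirect effect of it. In living tissue treated for weeks, that effect reflects much more than the step you blocked, so a pathway diagram is a poor basis for committing to a direction.

The diagram here says that less transport means less RNA. With your doses and duration, though, expect all three transcripts to go up. That expectation rests on one laboratory's work and lacks an explanation, but registering a decrease could oblige you to call a successful blockade a failure. Nor would a rise prove blockade, since deiodinase inhibition produces one too.

List increased expression as supporting evidence only, and register reduced T3 depletion as the primary outcome. Specify medium collected 72 hours after the last complete change, compared with T3 medium incubated without organoids. Expect roughly 80% of the hormone to vanish with T3 alone and perhaps 40% with silychristin, fixing your cutoff from pilots in your own line. For mechanism, register the ratio 3,3′-T2 / (3,3′-T2 + 3′-T1). It should stay near the T3-only value with silychristin, and exceed about 90% in an added arm given T3 and 30 µM iopanoic acid.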